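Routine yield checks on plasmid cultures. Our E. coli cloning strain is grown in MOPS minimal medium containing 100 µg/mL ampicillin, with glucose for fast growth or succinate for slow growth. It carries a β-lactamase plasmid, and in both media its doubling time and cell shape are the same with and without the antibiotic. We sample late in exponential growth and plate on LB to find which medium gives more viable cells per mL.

Rich agar can miss survivors whose walls ampicillin has injured, especially those from fast minimal-medium cultures. Such samples call for most probable number counting in their treatment medium. This strain is resistant and grows normally in the drug, so that injury is absent and plates are appropriate.

1. Mix and dilute each sample in tenfold steps, so that colonies will be separate.
2. Spread 100 µL on triplicate LB plates and incubate overnight, because replicates reveal pipetting scatter.
3. Multiply mean colonies by ten and by the dilution factor, which gives directly comparable yields per mL.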